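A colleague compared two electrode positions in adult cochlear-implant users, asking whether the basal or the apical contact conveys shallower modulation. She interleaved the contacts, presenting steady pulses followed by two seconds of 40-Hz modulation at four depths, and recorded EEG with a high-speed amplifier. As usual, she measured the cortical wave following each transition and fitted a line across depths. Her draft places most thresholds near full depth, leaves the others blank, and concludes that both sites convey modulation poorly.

The conclusion does not follow, because this transient wave usually disappears at partial depths that implant users still encode. Two quite different sites could both produce these high or missing thresholds, and no alternative curve would repair them.

She should reanalyze the modulated portions for the 40-Hz steady-state response. Using the mastoid opposite the implant against Cz, she should interpolate across every pulse artifact before filtering. Leftover artifact can mimic a response, so each contact needs about five minutes of full-depth recording at each of 34, 37, 40 and 43 Hz. Dividing the slope of unwrapped phase lag, in degrees per hertz, by 360 should give 0.03–0.05 seconds. A value near zero makes that contact unmeasurable.

For clean contacts, she should reject the 5% of segments with the widest voltage swings and apply Hotelling's T² to the complex 40-Hz coefficients. She can then compare the shallowest depths with p < 0.05, remembering that these are upper bounds on encoding thresholds. The approach is not established for basal contacts, so she should confirm that random halves agree.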